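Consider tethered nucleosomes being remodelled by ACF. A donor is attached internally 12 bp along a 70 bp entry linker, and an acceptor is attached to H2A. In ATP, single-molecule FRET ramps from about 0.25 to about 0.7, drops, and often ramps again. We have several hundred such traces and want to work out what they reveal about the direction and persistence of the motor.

Begin with E = 1/[1 + (r/R₀)⁶], where r is the dye separation and R₀ is the Förster radius. A ramp indicates that the dyes approach, whatever brings them together.

Sliding brings them together by carrying the donor into tightly wrapped DNA. If the dye resists entry, the DNA may advance, stall and slip back, imitating reversal. Obstruction, however, also predicts less finished product when the dye is present. This gives the main test. Run matched native-gel sliding reactions on the exact entry-labelled construct and on unlabelled and exit-labelled versions with identical linkers. Compare product positions and

fraction shifted = product intensity / total nucleosome intensity.

Binding can also change FRET, giving roughly half the rise and similarly frequent resets without ATP. Hence four recordings are needed: nucleosomes alone, with enzyme, with enzyme and a non-hydrolysable analogue, and with enzyme and ATP. Since acceptor position affects r, use one octamer labelling class. Remove blinking and bleaching, compare peaks and reset frequencies, and ascribe only the excess over controls to hydrolysis.

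Travel past the acceptor has no reason to jump to the starting value. Abrupt, repeated returns to that value therefore favour slipping back.

It follows that, if labelling impairs sliding, you can report inward DNA movement with possibly dye-induced abortive attempts, but cannot infer bidirectionality or processivity. Without the controls, state both caveats. Measure productive steps using an exit dye, which moves away from the core, and retain a long entry linker, since a short one may permit only binding-sized changes.

If the dye is responsible, changing it or its attachment should alter gel sliding and resets together. Moving it outward cannot discriminate alone, because obstruction and continued translocation both predict a similar, later peak.

Steric hindrance remains unproven, the evidence is sparse, and laboratories report differing outcomes, so test these predictions on your construct. Normal sliding with ATP-dependent resets leaves true reversal or passage beyond the acceptor open.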